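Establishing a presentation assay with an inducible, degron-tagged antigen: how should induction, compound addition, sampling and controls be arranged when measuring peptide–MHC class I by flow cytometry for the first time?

Start with a small time course in which you induce first, add compound second, and harvest everything together. Titrate the inducer beforehand, typically 10 to 1,000 ng/mL for doxycycline, and choose a dose giving clear antigen expression with presentation well below its plateau.

Induce for 16 to 24 hours, then add compound 8, 6, 4, 2, 1 and 0.5 hours before harvest, keeping vehicle constant. Usual starting doses are 100 to 500 nM dTAG ligand, 1 µM 5-Ph-IAA for AID2, or 500 µM auxin for classic AID. Measure antigen loss in parallel. Presentation lags behind it, but can peak within a few hours and fade as the antigen pool empties.

Include uninduced and parental cells, each with and without compound, induced cells with vehicle, and a positive control pulsed with 1 µM peptide for an hour. Keep pulsed cells well apart, because traces of peptide load other samples. Proteasome inhibition should block the increase, and antigen lacking the degron should not respond.

Stain on ice for 30 minutes with Fc block, a viability dye and a PE or APC conjugate. Measure the presenting allele in a separate tube, plus an allele that does not bind the epitope as a reference. Extra peptide from an abundant antigen may raise the presenting allele's total, so report it separately, as dividing by it could hide part of your effect. Compare medians across three independent experiments, subtracting stained parental cells from the epitope signal.

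If baseline presentation masks the effect, wash out the inducer several hours before treatment, or strip existing complexes at pH 3 for about 90 seconds, neutralize, and follow recovery.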